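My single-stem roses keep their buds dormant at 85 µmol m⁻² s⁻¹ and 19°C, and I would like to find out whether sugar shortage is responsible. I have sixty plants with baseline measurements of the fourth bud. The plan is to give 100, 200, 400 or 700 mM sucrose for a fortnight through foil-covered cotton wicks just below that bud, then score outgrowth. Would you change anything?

Yes, move the 400 and 700 mM groups to rachis feeding. Once sugar reaches about 300 mM, it can crystallize along a wick regardless of the cover. Your strongest treatments could deliver much less than intended and falsely argue against sugar shortage. Dropping them would leave the question open too.

The rachis is the central stalk of the leaf, and you should use the one at the fourth bud. Retain just its two innermost leaflets, cut the tip, and plunge it into a supported 1.5 mL tube of solution right away. Add solution as the level falls. At one week, snip off 0.5 cm and return it to the liquid. Do this earlier if the tube loses no more weight than an evaporation blank.

Wicks can stay for 100 and 200 mM, but look for crystals, as the cutoff rests on observations in one cultivar and probably shifts with humidity. Give each route matched mannitol controls and analyze it separately. Finally, include wick-fed benzylaminopurine at 50–500 µM to show that these buds can grow under your lighting.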